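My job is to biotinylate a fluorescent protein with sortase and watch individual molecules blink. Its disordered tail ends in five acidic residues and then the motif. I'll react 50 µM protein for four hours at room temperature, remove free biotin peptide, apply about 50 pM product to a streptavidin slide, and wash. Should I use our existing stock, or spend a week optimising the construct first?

The enzyme's target sits against a distinctive run of residues, and such surroundings can slow a reaction even on an exposed chain. Acidic clusters before the sortase motif can leave ligation unfinished at four hours. If I needed nearly full conversion, I would add a glycine spacer.

But can a shortfall change what I measure? It would have to leave me short of product, or let unreacted molecules into the data. Even 1% conversion supplies 500 nM, ten thousand times my working concentration. Molecules without biotin wash off, and those that stay are the same product however slowly they formed.

I'll use the existing stock, run the ligation as planned, and dilute until the spots are well separated.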